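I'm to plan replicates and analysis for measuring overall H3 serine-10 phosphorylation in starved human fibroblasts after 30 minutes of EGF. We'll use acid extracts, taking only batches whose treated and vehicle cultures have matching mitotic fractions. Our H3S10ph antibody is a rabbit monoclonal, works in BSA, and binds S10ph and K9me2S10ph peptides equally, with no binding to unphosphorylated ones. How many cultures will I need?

Stray mitotic cells are the obvious concern, but matching their fractions takes care of that.

What gives me pause is getting a total from one epitope, since any subpopulation with that epitope obscured would be left out, and replication wouldn't recover it. EGF-induced phosphate can sit on tails dimethylated at lysine 9, invisible to many S10ph antibodies. Labs differ on this, so with an uncharacterised antibody I'd check using a validated dual-mark probe alongside.

That failure needs an antibody that dimethylation blocks, however, and ours binds both peptides equally. It should count the two forms together, which is the total I've been asked for.

I'll go ahead with it as the only phospho-probe. I'll find its linear range, pilot four independent cultures per condition, and use their spread to size the experiment for the smallest rise we care about. Each signal gets divided by total H3, then by the mean normalised vehicle value.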